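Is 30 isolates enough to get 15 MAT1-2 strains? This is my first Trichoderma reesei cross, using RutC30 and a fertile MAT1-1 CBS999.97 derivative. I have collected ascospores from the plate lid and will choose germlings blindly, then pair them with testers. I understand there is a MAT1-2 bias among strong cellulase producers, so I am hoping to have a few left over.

You would probably get about eight. RutC30 is heavily mutagenized and rearranged, and its viable offspring need not segregate evenly, even when chosen blindly. For this pairing, budget on roughly one MAT1-2 in four. The bias you mention is enrichment above that low baseline.

Evidence for that fraction is limited, so type 50–100 unselected isolates and use your own whole-population fraction, p. Pick the smallest n meeting np − 1.645√(np(1−p)) ≥ 14.5. At one in four, that means 85 established isolates for about 95% assurance of getting your 15.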